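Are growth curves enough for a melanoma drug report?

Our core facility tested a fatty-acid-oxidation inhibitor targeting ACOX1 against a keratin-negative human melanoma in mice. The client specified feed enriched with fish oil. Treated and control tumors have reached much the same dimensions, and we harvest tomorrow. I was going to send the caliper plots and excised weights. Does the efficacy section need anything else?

Yes, it needs an estimate of how much living melanoma remains. In carcinoma xenografts, this diet and drug pairing can reduce cancer cells without reducing dimensions, seemingly because fluid, necrosis and possibly stroma take their place. The evidence is sparse and may not extend to melanoma, but your own tissue can settle it.

Pan-keratin is the usual stain. Your line lacks it, so substitute a validated human-specific marker.

Record each tumor's weight, cut it in half, drain it consistently and record the weight again. Prepare complete sections at a minimum of three evenly spaced depths, with a nuclear stain and adjacent H&E. Have a blinded analyst score them edge to edge, including fragile ones, since selecting solid patches hides cell loss.

For each animal, calculate burden as drained weight × (area of marker-positive cells with intact nuclei outside necrosis ÷ total tissue area). Keep necrosis and stroma in the denominator, but omit empty spaces.

Lead your report with the treated-versus-control burden and its two components. If composition proves similar between groups, your size measurements stand.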